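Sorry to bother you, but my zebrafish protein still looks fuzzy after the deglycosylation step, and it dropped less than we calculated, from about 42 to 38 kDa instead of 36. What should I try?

My best bet is that some glycan is still attached, since the band is fuzzy as well as high. A 2 kDa discrepancy alone is within normal SDS-PAGE error. Assuming you used PNGase F, I'd work through these in order.

1. The digest may be incomplete. Heat 10 to 20 µg of protein in 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes. Cool, then add reaction buffer at pH 7.5 and NP-40 to 1%, because SDS otherwise inhibits the enzyme. Use 1 to 2 µl of PNGase F per 20 µl at 37 °C, comparing one hour with overnight. Include RNase B to check that the enzyme works.

2. The protein may also carry O-glycans, which PNGase F leaves behind. Add a broad-specificity neuraminidase, with and without O-glycosidase. The latter only removes simple, desialylated cores, so no shift doesn't exclude O-glycans. A deglycosylation mix containing galactosidase and hexosaminidase covers more of them.

3. The sample may be running badly. If the loading control is fuzzy too, load less and clean up by acetone precipitation. For embryo lysates, deyolk first, as yolk proteins distort lanes.

4. Some N-glycans may be resistant. This mainly matters if you expressed the protein in insect or plant cells, where core alpha-1,3 fucose blocks PNGase F. PNGase A tolerates it, but works best on peptides.

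The quickest test is one 12% gel with mock-treated sample, overnight PNGase F, PNGase F plus neuraminidase, and all three enzymes. Whichever treatment sharpens or lowers the band tells you what was left. Also check that your 36 kDa includes any tag and excludes the signal peptide.

If you get a sharp band at 38 kDa, I'd accept it as fully digested. If it stays fuzzy throughout, try lambda phosphatase for phosphorylation, then mass spectrometry if you need to identify the modification.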